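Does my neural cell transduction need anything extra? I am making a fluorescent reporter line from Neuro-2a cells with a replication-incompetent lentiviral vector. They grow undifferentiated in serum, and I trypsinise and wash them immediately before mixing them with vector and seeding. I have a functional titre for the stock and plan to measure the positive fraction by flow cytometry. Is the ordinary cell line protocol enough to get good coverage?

Yes, use the ordinary protocol. Access becomes a concern in established neuronal cultures, where a hyaluronan-rich matrix appears to screen out vector. There, including fresh hyaluronidase at 10–30 U/mL for at least 48 hours helps label more neurons. You have dividing cells that were just trypsinised and washed, so there is no mature neuronal matrix to clear. Seed them with a few different vector doses, keep an untransduced control, and change the medium the next day. Run cytometry after about three days and choose the lowest dose that gives adequate coverage.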